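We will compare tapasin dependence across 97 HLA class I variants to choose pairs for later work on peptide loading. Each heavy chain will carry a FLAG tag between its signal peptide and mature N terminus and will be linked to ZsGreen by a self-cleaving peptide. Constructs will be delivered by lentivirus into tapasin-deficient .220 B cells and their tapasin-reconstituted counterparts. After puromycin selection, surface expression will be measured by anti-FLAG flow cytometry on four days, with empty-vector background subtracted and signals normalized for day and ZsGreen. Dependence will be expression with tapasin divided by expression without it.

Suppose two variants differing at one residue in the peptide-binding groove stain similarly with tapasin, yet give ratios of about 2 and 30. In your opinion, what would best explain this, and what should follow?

Surface staining reports class I loading because conventional heavy chains generally need β2-microglobulin and a suitable peptide to leave the endoplasmic reticulum efficiently and persist at the surface. Tag staining further assumes that the epitope is equally accessible across the molecules compared. These variants are conventional class I proteins in a human B cell with the remaining loading machinery, and they carry the same tag outside the groove.

One possible weakness is that anti-FLAG, unlike a conformation-specific antibody, also recognizes free heavy chains, and that the tag might affect folding. To explain this result, such effects would have to differ about fifteenfold between nearly identical proteins, and only when tapasin is absent. Similar staining with tapasin argues against a difference in tag accessibility or synthesis, while surface free heavy chains largely derive from complexes that were previously assembled and exported. A modest contribution is possible, but a dominant one is unlikely.

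The other consideration is the small denominator. If both variants give 100 units with tapasin, they give about 50 and 3 without it. A background error of two units would move the larger ratio between roughly 20 and 100. Its exact value may therefore be soft, but the contrast with 2 is secure.

The best explanation is a real difference in tapasin dependence caused by the groove residue. One variant can acquire stabilizing peptides largely unaided, whereas the other needs tapasin to hold it in a receptive state and promote peptide exchange, and is otherwise mostly retained or degraded. Single substitutions, particularly around the F pocket, can have effects this large. The pair should go forward to the peptide-loading work, with Endo H pulse-chase, thermal stability and eluted peptide comparisons in both cell lines. The dependent variant should show poorer export and a greater loss of stably loaded complexes without tapasin.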